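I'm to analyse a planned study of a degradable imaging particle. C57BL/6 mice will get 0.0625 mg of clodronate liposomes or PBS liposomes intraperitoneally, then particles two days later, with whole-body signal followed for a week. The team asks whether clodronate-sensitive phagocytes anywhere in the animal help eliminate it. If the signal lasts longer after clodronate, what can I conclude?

This treatment acts beyond where we put it, which can spoil an inference about location. Bafilomycin, aimed at lysosomes, probably also holds proteins in the Golgi and so disguises their normal destination. Here I expect most Kupffer cells to die within a day, with TIM4-negative replacements following, and perhaps some omental loss. A claim about cavity macrophages alone would be unsafe.

But our question covers phagocytes anywhere. Liver and omental macrophages belong to that group, so whichever population is responsible, the answer is the same. I'll make the ordinary comparison with the PBS-liposome mice and, if elimination is slower, conclude that clodronate-sensitive phagocytes contribute.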